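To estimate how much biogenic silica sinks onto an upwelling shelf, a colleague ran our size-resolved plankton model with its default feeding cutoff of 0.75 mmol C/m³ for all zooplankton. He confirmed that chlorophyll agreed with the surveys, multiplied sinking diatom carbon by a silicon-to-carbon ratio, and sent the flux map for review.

This map could badly understate silica export. An identical cutoff for all grazers can favor tiny phytoplankton and make diatoms the rarest group without spoiling chlorophyll. Moving that common value up or down is unlikely to help.

Rerun with cutoffs of 0.012·V^0.27 mmol C/m³, where V is grazer volume in µm³. Each grazer should respond only to the amount by which its combined, preference-weighted prey exceeds its cutoff. Large grazers then leave diatoms room to accumulate. Evidence for this relationship is limited, so verify coastal diatom biomass against samples before recalculating the flux.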